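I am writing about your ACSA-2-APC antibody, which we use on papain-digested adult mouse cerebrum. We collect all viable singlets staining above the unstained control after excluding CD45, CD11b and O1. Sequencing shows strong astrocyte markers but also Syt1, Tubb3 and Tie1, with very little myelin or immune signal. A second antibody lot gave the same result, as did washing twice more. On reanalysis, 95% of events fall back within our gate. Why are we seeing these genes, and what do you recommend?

The likeliest cause is that your gate includes the ACSA-2-intermediate population, which carries both neuronal and endothelial RNA. An unstained control accounts only for autofluorescence, so this dim material falls above it. Syt1 and Tubb3 point to neurons and Tie1 to endothelium, and your exclusion markers remove neither. Although adult neurons survive dissociation poorly, fragments without nuclei can pass as viable singlets and still contribute RNA. Whether yours comes from fragments or intact cells is uncertain. The 95% reanalysis shows that the sorter collected what you asked for, but doesn't establish cell identity.

I recommend gating only the distinct ACSA-2-bright population and keeping your current exclusions. Use Fc block, titrate the antibody for the best separation of bright from dim, and run an FMO to show background. Place the gate at the valley below the bright cluster, even if that is well above the FMO boundary. View the bright and dim events on forward versus side scatter, where their different profiles help define the boundary. This alone can bring both signals very low, though you may lose some dim astrocytes. If Tie1 persists, add CD31 to your exclusion channel, after checking that its staining survives your digest.

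The second possibility is material travelling with the bright astrocytes. Endfeet can remain on vessel fragments, making them ACSA-2-positive, and neuronal fragments can cling to astrocytes. A cell-permeant nuclear dye such as Hoechst, tight pulse-width gating and thorough debris removal will help. Free RNA is less likely, since extra washing changed nothing, and I wouldn't try a third lot.

To tell these apart, sort your current gate, the dim fraction and the bright fraction from one prep. Run qPCR for Slc1a3 or Aldh1l1, Syt1 and Tie1, with unsorted cells as a reference. If the contaminants concentrate in the dim fraction, the tighter gate is your fix. If they persist in the bright fraction, look at some sorted cells under a microscope for attached fragments and adjust the digestion and trituration.

For samples already sequenced, divide dim events by all collected events in each sort file. If that fraction tracks these genes or your experimental groups, validate any neuronal or vascular changes independently.

Traces of neuronal RNA are common even in good astrocyte preps, so judge success by depletion relative to input. Should you need cleaner material, sorting from Aldh1l1-EGFP mice or isolating SOX9-positive nuclei avoids relying on this surface stain.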